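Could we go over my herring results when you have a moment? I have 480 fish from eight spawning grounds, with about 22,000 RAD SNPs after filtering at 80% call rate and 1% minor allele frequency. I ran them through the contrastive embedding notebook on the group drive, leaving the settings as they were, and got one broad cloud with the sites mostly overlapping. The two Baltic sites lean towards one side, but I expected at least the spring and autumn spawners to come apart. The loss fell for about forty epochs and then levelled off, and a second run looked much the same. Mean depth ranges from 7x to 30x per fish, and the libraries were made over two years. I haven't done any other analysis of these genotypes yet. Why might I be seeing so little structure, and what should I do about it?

My best bet is that the cloud is largely real. Herring barely differ across most of the genome, and spawning season and Baltic adaptation involve relatively few regions, which RAD can miss or swamp with neutral SNPs. Library effects or unsuitable notebook defaults could also hide a weak signal.

1. Run a PCA first, coloured by site, season, library year, depth and missingness. If it separates the spawners, the notebook is at fault, and I would simply use PCA. Three bands along one axis often indicate an inversion.

2. If the axes track year or depth, mask genotypes below about 8 reads, require 90% call rate, and drop poor fish and loci with excess depth or heterozygosity. Check that year isn't confounded with season before removing loci that differ between batches.

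3. Calculate pairwise FST. Values below about 0.01 are normal for herring and would fit the overlap.

4. Scan per-SNP FST for spring against autumn and Baltic against the rest, without LD pruning. Look particularly around TSHR on chromosome 15, which is associated with spawning season.

5. Try a PCA or DAPC on the top 100 to 200 SNPs. Select them in half the fish and test on the rest, because selected noise also produces convincing clusters.

If nothing holds up, your tags may miss the relevant regions, and a targeted panel or low-coverage whole-genome sequencing is the next step.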